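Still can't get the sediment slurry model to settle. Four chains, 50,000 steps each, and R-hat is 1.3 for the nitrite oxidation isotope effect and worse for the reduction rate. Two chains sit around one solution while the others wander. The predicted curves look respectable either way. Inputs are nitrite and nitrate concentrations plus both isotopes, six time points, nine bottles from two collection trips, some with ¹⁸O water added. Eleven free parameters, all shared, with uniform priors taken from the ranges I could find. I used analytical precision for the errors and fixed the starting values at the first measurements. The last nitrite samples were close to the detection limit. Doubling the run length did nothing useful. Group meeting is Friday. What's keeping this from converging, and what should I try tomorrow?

My best bet is that the model is overconstrained by tiny errors while oxidation and reduction trade off against each other. That creates narrow ridges or separate modes, which longer runs rarely fix. I'd work through these in order:

1. Loosen the error model. Analytical precision ignores slurry variability, and fixing starting values forces their errors into the fitted parameters. Estimate an extra scatter term for each measurement type, and give starting values priors centred on the measurements. Treat concentrations below detection as censored, and drop or downweight the last nitrite isotope values, where blanks matter most.
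2. Stop sharing rates across trips. Different sediment collections rarely have the same activity. Fit rates per trip, adding bottle multipliers if residuals call for them, and keep isotope effects shared.
3. Address the trade-off. Different combinations of gross rates and isotope effects can give nearly identical curves. Sample log rates, or net consumption and the fraction oxidised, and replace the uniform priors with smooth, informative ones. Constrain abiotic exchange using your pH and temperature, and check that the oxidation prior allows an inverse isotope effect.
4. Check the numerics. Isotope ratios become unstable as nitrite approaches zero, so integrate isotope amounts and tighten the solver tolerances.

Before changing anything tomorrow, plot log posterior by chain, parameter pairs and residuals by trip. Similar log posteriors along a ridge indicate poor identifiability, while much lower values in the wandering chains suggest poor starts or tuning. Residuals split by trip point to the shared rates, and pile-ups at bounds implicate the priors or model.

Then fit one trip with the revised errors and no final nitrite isotopes, using short runs started from several optimiser solutions. Once that works, add the second trip, aiming for R-hat below 1.01 and effective sample sizes above 400. If labelled nitrite approaches the water value much faster than abiotic exchange allows, add a biological exchange rate and fit each water separately before pooling, since poorly modelled exchange can make oxygen isotope effects shift with the label.

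If it still won't settle by Friday, fix the oxidation isotope effect at three plausible values and show how the rates respond. Present net rates and that sensitivity analysis, leaving out the unconverged intervals.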